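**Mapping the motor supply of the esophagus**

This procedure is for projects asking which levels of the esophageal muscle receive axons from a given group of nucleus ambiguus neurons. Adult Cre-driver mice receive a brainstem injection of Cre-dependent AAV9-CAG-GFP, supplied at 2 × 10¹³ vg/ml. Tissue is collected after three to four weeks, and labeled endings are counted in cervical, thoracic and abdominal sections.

1. Dilute one part stock in nine parts cold sterile PBS. Full strength is tempting for distant endings, but AAV in the ventrolateral medulla is reported to cause sudden toxicity at two to three weeks, ahead of collection.
2. Give 50 nl at three points about 300 µm apart to cover the nucleus, including its rostral esophageal portion. Hold for five minutes each to limit backflow. One side receives 3 × 10⁸ vg.
3. Test each lot through to collection, because early recovery does not demonstrate tolerance and no safe threshold is known.
4. Score weight, breathing and activity daily against preset humane endpoints, since this region controls swallowing and respiration. Lower the dose after any delayed decline.
5. Immunostain GFP and apply 0.1% Sudan Black, which improves contrast without extra virus. Verify that labeled cell bodies are ChAT-positive and within the ambiguus.
6. Include Chat-Cre positive controls. This recipe draws on limited experience with cardiac ganglia, so confirm that it reveals esophageal endings before trusting an empty section.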